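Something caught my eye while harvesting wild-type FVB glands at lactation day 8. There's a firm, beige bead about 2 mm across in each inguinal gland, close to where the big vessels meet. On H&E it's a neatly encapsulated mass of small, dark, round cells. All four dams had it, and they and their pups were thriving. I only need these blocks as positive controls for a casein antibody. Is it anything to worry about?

No, that's almost certainly the normal lymph node of the inguinal (number 4) gland. It sits where the large vessels meet, and the small, dark, round cells inside the capsule are lymphocytes. Its size and its presence on both sides in four healthy dams fit perfectly.

Your blocks are fine as casein controls, and day 8 is a good stage. Just choose a level with plenty of alveoli, where you should see strong staining in the luminal milk and the apical cytoplasm of the epithelium. The node makes a handy internal negative, as its lymphocytes should be essentially unstained. If your primary is a mouse antibody, the anti-mouse secondary may pick up endogenous immunoglobulin in both node and milk, so include a section without primary.

If you ever harvest these glands for RNA or protein, cut the node out before freezing so that it doesn't contribute to the signal.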